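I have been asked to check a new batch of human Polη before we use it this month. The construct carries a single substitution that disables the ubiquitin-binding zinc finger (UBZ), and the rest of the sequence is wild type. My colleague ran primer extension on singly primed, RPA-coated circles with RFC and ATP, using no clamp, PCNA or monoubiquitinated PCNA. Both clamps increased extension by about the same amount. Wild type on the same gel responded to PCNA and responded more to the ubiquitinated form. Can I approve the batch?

Before I decide what a good batch looks like, I should list the motifs it retains. Adding a clamp does not always help in this assay. Polη lacking all three PCNA-interacting (PIP) boxes extends less with either clamp than with none, even with an intact UBZ, apparently because loading makes the primer end harder to reach. For that protein, I would require a decrease.

Here, though, only the UBZ is changed. PIP1 and PIP3, the internal boxes that overcome the obstacle, are both present. The ordinary expectation therefore holds: PCNA should stimulate, and ubiquitin should add nothing further.

I will measure the fraction of primers extended beyond one fixed length and divide each clamp lane by this protein's no-clamp lane. I want two similar ratios above one, within our replicate scatter. Wild type already shows that loading worked and that the assay can detect the extra effect of ubiquitin. The gel fits, so if the numbers agree and the no-clamp activity matches our reference preparation, I will approve the batch.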